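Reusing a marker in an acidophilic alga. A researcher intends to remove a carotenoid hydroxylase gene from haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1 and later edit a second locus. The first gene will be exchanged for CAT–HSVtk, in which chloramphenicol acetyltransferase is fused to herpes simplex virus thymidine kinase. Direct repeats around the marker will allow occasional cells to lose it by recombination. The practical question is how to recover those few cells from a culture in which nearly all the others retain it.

Recovery requires a drug that the thymidine kinase makes lethal. Ganciclovir conventionally fills this role, but in Ha1 carrying CAT–HSVtk it causes only a slight slowing of growth at concentrations as high as 2 mg/mL. The marker-bearing majority therefore persists.

The effective agent for this line is 5-fluoro-2′-deoxyuridine (5-FdU). A concentration of 10 µg/mL kills most marker-bearing cells within 7 days, whereas wild type survives. The kinase probably converts it into an inhibitor of thymidylate synthase, an enzyme required for making DNA.

Prepare chloramphenicol-free MA medium at pH 2.0 with 10 µg/mL 5-FdU, and dispense 1 mL per well of a 24-well plate. Add cells to an OD750 of 0.2. Keep the plate stationary at 42 °C in 2% CO₂, continuously lit at 30 µmol photons m⁻² s⁻¹.

An apparently dead culture should be retained, since outgrowth of marker-free cells takes roughly 3 weeks. Because a survivor has not necessarily lost the marker, isolate clones and examine the locus by PCR. Begin the second edit with a clone in which excision is confirmed.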